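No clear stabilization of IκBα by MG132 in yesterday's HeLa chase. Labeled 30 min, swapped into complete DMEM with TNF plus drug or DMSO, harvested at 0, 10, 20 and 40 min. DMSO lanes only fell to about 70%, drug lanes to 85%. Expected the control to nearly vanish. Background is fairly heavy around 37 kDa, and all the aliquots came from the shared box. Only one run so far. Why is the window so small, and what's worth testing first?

My best bet is weak TNF stimulation, since active TNF should remove most IκBα in HeLa within 10 to 20 minutes. With so little loss in the control, MG132 has almost nothing to rescue. Shared aliquots may have been repeatedly thawed, so try fresh TNF at 10 to 20 ng/mL, stored with carrier protein.

Next comes the background. IκBα runs near 37 kDa, so a stable comigrating band could hide its disappearance. Your MG132 also needs a head start, because TNF acts within minutes. Use a fresh stock at 10 to 20 µM, beginning an hour before TNF and continuing through pulse and chase. That should improve protection, though it won't fix the control.

Before labeling again, run a cold Western at 0, 10 and 20 minutes comparing old TNF, fresh TNF, and fresh TNF after MG132 pretreatment. If only fresh TNF clears IκBα, you've found the problem. If both do, clean up the IP by preclearing, washing more stringently and including an IgG control, then denature and reimmunoprecipitate if background persists. If neither does, check phospho-IκBα at five minutes with MG132 present and try a fresh vial of cells.

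For the repeat, add 2 mM each of cold methionine and cysteine to the chase, since TNF induces IκBα resynthesis and residual label could refill your 40 minute band.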